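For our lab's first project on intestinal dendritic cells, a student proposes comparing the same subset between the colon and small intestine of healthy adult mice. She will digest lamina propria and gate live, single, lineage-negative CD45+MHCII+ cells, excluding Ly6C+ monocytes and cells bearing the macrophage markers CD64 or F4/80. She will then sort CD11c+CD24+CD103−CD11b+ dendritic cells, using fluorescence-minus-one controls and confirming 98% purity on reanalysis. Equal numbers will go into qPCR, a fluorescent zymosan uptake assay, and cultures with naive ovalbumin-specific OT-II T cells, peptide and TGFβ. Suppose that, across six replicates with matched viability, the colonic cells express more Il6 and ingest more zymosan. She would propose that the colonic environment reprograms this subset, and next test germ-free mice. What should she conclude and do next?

Six replicates would persuade me that the two tubes differ, but reprogramming means that the same kind of cell has changed, so let's see what else could produce this. Matched viability makes differential death unlikely. Eosinophils carry CD24 and CD11b, but the MHCII and F4/80 gates should remove most of them. Digestion can induce Il6, although that explains increased particle uptake less readily.

Could the 2% impurity do it? Cells making fifty times more Il6 would roughly double the signal, so it is possible, but they could hardly add many zymosan-positive cells. The bigger opening is the other 98%, because reanalysis only shows that cells fall back inside the gate that selected them.

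From what I know of gut phagocytes, CD103−CD11b+ cells are a mixed population, and CD64 and F4/80 separate macrophages from dendritic cells imperfectly. The colon also has CD24+CD14+ phagocytes, including macrophage-like cells, that are scarce in the small intestine. Meanwhile, most small intestinal CD11b+ dendritic cells acquire CD103 and leave this gate. She may therefore be collecting different mixtures.

Suppose a fifth of the colonic sort is a cell type making ten times more Il6. The average rises almost threefold without any cell being reprogrammed. If 80% of those cells ingest zymosan, against 10% of the rest, uptake goes from 10% to 24%. The OT-II cultures would not expose this, since peptide bypasses antigen processing and the true dendritic cells could drive the response. Nor would germ-free mice, because losing a microbe-dependent population would look just like losing a microbe-induced programme.

She should conclude only that the cells in this gate differ between organs. I think composition is a serious risk, though unproven, and I would postpone the germ-free work. Next she should add CD26, CD88 and CD14 to the same panel, and repeat the Il6 and uptake measurements on CD26-high, CD88-negative dendritic cells matched for CD14. If the difference disappears, the finding is a difference in resident populations. If it persists, environmental conditioning becomes worth the germ-free mice.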